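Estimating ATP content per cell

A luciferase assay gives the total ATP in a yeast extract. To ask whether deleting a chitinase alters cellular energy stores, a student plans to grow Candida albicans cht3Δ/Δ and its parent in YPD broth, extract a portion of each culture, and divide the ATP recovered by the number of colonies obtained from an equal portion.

That denominator will mislead. In broth the mutant forms clusters, each yielding one colony, so five cells per cluster inflates ATP per cell about fivefold. Because the defect depends on growth conditions, prevent it during culture. Grow both strains at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) for 24 hours, restreak for 14 hours, and harvest directly into PBS without any broth step. Evidence for this is limited, so confirm microscopically that both give mostly singles and budding pairs. The resulting ATP values describe plate-grown cells.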